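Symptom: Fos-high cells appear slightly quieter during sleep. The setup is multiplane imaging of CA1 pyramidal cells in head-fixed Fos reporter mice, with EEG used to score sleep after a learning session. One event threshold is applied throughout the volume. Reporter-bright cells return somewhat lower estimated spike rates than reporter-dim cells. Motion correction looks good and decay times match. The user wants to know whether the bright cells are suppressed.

Possible cause: The bright cells may give less signal for each spike. Fos-induced CA1 cells behave this way in slices, with little difference in kinetics or intrinsic electrical properties. A shared threshold can then discard more of their events. A lower estimate is thus compatible with lower, equal or higher firing, and even a tie would suggest extra spikes or altered patterning.

Check: Support comes only from slices of one reporter line, so test your own line, indicator and expression method. Under current clamp, evoke set numbers of spikes, including bursts, in nearby bright and dim cells while imaging. Add noise to match the sleep recordings, run your detector and compare the fraction of spikes recovered in each group.

Fix: Divide the bright cells' integrated ΔF/F per spike by the dim cells' value to obtain g. Where responses are close to linear, divide the bright-to-dim ratio of integrated ΔF/F per second during sleep by g. Quote a range if g changes with burst size. Without these measurements, leave suppression unresolved.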